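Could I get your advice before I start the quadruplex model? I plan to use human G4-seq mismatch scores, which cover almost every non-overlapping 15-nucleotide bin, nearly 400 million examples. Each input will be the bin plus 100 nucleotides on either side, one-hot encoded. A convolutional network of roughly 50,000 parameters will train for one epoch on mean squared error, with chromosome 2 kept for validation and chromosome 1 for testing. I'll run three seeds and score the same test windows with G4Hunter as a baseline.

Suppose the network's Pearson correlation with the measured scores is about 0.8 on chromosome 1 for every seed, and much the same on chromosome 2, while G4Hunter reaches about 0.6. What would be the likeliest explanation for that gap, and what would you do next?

The likeliest explanation is that the network really is better at predicting G4-seq scores from sequence. G4Hunter is a fixed rule based on G runs and G/C skew, and it was never fitted to these measurements. Your network can learn the effects of loop length, bulges and flanking sequence. It can also learn where a bin sits relative to a quadruplex, which matters because mismatches accumulate after the polymerase stalls. A rise from 0.6 to 0.8 is quite believable with those advantages.

Could leakage be responsible? Neighbouring inputs share 200 of their 215 nucleotides, so a random split would be badly compromised, but holding out whole chromosomes keeps those neighbours together. Repeats do cross chromosomes, yet with about 8,000 examples per parameter and a single pass, there is little room to memorise individual loci. Learning how common repeat families behave is a legitimate part of predicting the human genome. Agreement across three seeds and two large chromosomes also makes a lucky run very unlikely, so I would accept the gap.

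Next I would find out what the network has learned. Plot predicted against measured scores for both methods, and pull out windows where the network succeeds and G4Hunter misses. Then mutate those sequences computationally by breaking G tracts, lengthening loops and shifting the motif relative to the central bin. I would expect predictions to fall sharply when essential guanines are lost, and to depend on which side of the bin the motif lies. That will help show how much of the gain comes from folding rules and how much from the positional pattern of the readout. Do this exploration and any further tuning on chromosome 2, and report the chromosome 1 result as a real improvement in predicting G4-seq mismatch scores.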